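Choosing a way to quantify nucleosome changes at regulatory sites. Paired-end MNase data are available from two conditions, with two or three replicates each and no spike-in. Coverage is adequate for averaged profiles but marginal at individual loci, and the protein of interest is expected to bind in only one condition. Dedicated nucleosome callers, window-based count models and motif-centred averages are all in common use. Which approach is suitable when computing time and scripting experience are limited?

Use motif-centred averages, calculated separately for each replicate. They pool thin coverage across many sites, need only a few deepTools commands and run on an ordinary computer.

Define one fixed set of sites, ideally motifs within ChIP peaks from the bound condition, and orient them by strand. Add a control set of unbound motifs with similar GC content and promoter distance. Make tracks with bamCoverage using --MNase, 1 bp bins and CPM normalisation, then run computeMatrix over 1 kb either side in 10 bp bins. The --outFileNameData option in plotProfile exports the averages, so you can finish in a spreadsheet.

Divide each profile by its mean in the outer flanks, say 750 to 1,000 bp out. Choose your measures before comparing conditions: central signal within about 75 bp of the motif captures depletion, while the position and peak-to-trough height of the first flanking nucleosomes capture positioning. Plot one value per replicate and look for a change at bound sites that the controls lack. Your sample size is the number of replicates, so testing across thousands of sites would overstate significance. With only two, emphasise effect size and agreement. Without a spike-in, report these as relative changes.

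Check fragment lengths first with bamPEFragmentSize, because unequal digestion can mimic an occupancy change and matters most if it tracks with condition. The bound protein can also protect DNA itself, so inspect fragments under 120 bp separately if your libraries retain them. In light, unfixed digests, sites bound by large complexes such as REST or CTCF can yield fragments of about 122–137 bp, overlapping the 130–200 bp that --MNase keeps, so binding could masquerade as occupancy. If that describes your samples, plot that class separately and use about 162–188 bp for flanking nucleosomes in both conditions. This varies between protocols, so check that the short class peaks on the motif and the long class dips, and use H3 ChIP before calling the central signal a nucleosome. A heatmap sorted by binding strength will show whether a minority of sites drives the average.

Window counts with csaw or edgeR become better if you need a list of changing loci with error control, though your coverage would mostly reveal large effects. A caller such as DANPOS suits shifts and fuzziness of individual nucleosomes in deeper data. If you need more detail now, split the sites into three or four groups by binding strength and average each.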